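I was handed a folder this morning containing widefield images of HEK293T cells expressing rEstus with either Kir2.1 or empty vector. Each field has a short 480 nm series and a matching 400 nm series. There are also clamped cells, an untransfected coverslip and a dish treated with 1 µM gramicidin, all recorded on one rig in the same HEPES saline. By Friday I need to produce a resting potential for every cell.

Above all, I need to pick plasma membrane pixels from the 480 nm image and use only those in both channels. Outlining entire cells would be quicker, but their dark interiors may hold sensor that lights up at 400 nm regardless of voltage. Around −50 mV, just 10% surplus F400 would fake nearly 10 mV of depolarization, and the surplus varies by cell. The untransfected coverslip tells me about autofluorescence but nothing about trapped sensor.

I'll omit the first second for photoswitching, follow each rim at its visible width, and trim wherever localization is poor or a 400 nm spot intrudes. My ratio will be R = (mean F480 − background480)/(mean F400 − background400).

The clamped cells get the same treatment before I fit R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)]. Away from the plateaus, I can then use V = Vhalf − k·ln[ΔR/(Rmax − R) − 1].

Since the case for rims is only qualitative, I'll vary their width and tighten them if interior pixels pull R down. Gramicidin cells should bunch near zero, and I'll reopen any very positive ones at 400 nm.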